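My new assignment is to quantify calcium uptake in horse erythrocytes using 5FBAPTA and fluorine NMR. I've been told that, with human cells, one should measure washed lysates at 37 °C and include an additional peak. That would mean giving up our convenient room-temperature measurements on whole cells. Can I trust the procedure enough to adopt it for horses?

The reason for it in human cells is clear. Calcium entry brings a broad peak near 7.3 ppm that is visible at 37 °C but not at 20 °C. Skipping it sacrifices about a third of a warm lysate's calcium-dependent signal. Counting it gives a defensible figure, though I'd be overreaching to call that figure more accurate, and horse cells could differ.

So I need one washed, partly calcium-loaded horse lysate, measured at both temperatures with an intensity standard and equally good signal-to-noise. I'll look for a broad feature that raises the bound fraction when warm and grows with a little added calcium.

For the full procedure, I'd wash in calcium-free saline, freeze-thaw, and collect fully relaxed warm spectra, protecting the broad feature during baseline correction. The areas near 5.9 and 7.3 ppm, divided by the sum including free chelator, give the bound fraction. I'd multiply that by total chelator, calibrated with a potassium-salt spike.

Unless the horse lysate shows that two peaks suffice, I'll do this for every sample and control.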